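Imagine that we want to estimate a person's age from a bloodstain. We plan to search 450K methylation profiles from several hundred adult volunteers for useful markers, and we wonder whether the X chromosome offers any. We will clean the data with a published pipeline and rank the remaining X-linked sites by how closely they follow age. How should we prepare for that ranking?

Your pipeline may discard thousands of probes affected by genetic variants without touching the X. The Chen 2013 polymorphic list flags none there, so some candidate markers could partly reflect genotype. Find out which SNP reference your list uses, match the list to the manifest, and count the X entries. A recent list with roughly 150 to 180, at minor allele frequencies above one percent, can stay. If yours is old, or shows zero or just a few dozen, switch to Zhou 2017 and recount before you rank anything.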